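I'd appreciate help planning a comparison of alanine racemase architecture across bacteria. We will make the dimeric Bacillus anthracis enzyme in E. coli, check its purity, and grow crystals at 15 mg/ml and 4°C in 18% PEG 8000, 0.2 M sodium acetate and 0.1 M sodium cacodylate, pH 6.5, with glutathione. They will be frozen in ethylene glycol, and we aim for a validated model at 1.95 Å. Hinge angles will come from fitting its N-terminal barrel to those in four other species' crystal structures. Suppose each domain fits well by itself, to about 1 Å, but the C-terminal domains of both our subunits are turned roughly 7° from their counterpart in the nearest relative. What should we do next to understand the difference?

I first ask whether 7° exceeds the uncertainty. It moves atoms 20–30 Å from the pivot by roughly 2.5–3.5 Å, well beyond both the coordinate error at 1.95 Å and the 1 Å domain fits, so I would accept the rotation.

Could packing or freezing have caused it? Each C-terminal domain is held against its partner's barrel, so the lattice would have to shift an extensive interface. Agreement between subunits argues against a local contact, provided they are crystallographically independent, although their coupling makes this only partial evidence. I consider packing the less likely explanation.

I also wonder about acetate, which can occupy the substrate carboxylate site. It could adjust nearby residues, but these enzymes generally change little on binding small ligands, so it is unlikely to explain the whole turn.

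I would next superpose the complete dimers, locate the rotation axis, and compare hinge and dimer-interface contacts against a structure-based sequence alignment. I would look for substitutions or insertions that favour the new angle, and check whether the catalytic lysine and the partner's tyrosine retain their geometry around PLP. Lattice contacts and bound ligands can be inspected in the same pass. Most likely this is a species-specific domain arrangement with a conserved active site, which mutations or a second crystal form could then test.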